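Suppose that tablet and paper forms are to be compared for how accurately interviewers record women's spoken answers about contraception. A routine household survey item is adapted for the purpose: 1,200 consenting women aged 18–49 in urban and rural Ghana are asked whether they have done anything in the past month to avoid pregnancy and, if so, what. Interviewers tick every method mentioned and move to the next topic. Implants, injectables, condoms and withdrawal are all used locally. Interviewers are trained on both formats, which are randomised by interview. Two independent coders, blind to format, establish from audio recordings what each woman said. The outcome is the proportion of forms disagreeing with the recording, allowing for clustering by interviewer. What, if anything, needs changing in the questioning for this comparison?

The first thing I notice is that this wording could miss some contraceptive use. A woman with an implant might not feel she has “done anything” in the past month, and another might not think withdrawal counts. Since the interviewer moves straight on, someone using injectables and condoms might mention only one. That would matter if we were estimating prevalence.

But let's follow one of those women through this comparison. She has an implant and says no, the interviewer records no, and the coders hear no. The form agrees with the recording, as it should. If she mentions condoms and the interviewer ticks injectables, it disagrees. So incomplete disclosure doesn't corrupt the reference, because the reference is what she said.

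Could sparse answers leave too little to get wrong? We have about 600 interviews per format. If, for illustration, a third name a method, that's 200 in each group, and the negative answers can be misrecorded too. With overall disagreement around 5%, we'd estimate the difference to within roughly 2.5 percentage points before allowing for interviewers. Tiny differences could escape us, but substantial ones should show. Prompting for each method might produce more ticks, but it would also turn a spontaneous answer into a series of yes-or-no replies, changing the recording task we want to compare.

What about the tablet affecting what women say, or better interviewers favouring it? Each form is checked against its own audio, so a change in disclosure isn't itself counted as an error. Randomising by interview balances respondents and interviewers in expectation, and everyone is trained on both formats. Unclear speech or local names for methods could trouble the coders, but there are two working independently, and neither knows the format.

I'd leave the questioning unchanged and run the comparison as planned.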